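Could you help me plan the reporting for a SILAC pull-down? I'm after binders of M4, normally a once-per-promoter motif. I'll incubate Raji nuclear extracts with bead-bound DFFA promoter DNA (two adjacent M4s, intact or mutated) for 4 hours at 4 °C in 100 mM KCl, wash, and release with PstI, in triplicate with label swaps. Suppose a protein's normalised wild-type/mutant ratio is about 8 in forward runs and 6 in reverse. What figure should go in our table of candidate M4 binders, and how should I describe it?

Let's walk along the tube and ask what could favour one bait. The beads, streptavidin and DNA backbone all collect proteins, but they do so in both arms. PstI releases anything riding on the DNA, again equally, provided the mutation leaves its site alone. The isotope labels don't alter binding, although incomplete labelling or differences between extracts can skew ratios. With both numbers expressed as wild-type over mutant, 8 versus 6 implies only about a 15% label bias, which the swap cancels.

Next we have the bait itself. Two adjacent M4s, over four cold hours at modest salt, could hold a multivalent protein better than one would. That may enlarge the ratio, but the protein still has to recognise sequence that we mutated. To spoil the hit, binding would have to depend almost entirely on the pair or its junction, which is the less likely case. This is also a natural promoter, and we are only listing candidates.

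So we average on the log scale, taking the square root of 8 × 6, and enter about 7-fold (log2 about 2.8), with the forward and reverse values alongside. We describe it as a candidate M4 binder, direct or within a complex, enriched on the intact versus mutated two-motif DFFA promoter in both label orientations. The figure measures enrichment on that bait and is not an affinity.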